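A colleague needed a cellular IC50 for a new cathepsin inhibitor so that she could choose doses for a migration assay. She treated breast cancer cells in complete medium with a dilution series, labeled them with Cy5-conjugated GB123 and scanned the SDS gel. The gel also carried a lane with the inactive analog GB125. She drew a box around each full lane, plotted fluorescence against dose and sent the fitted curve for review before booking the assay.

The curve should be redone, because full-lane boxes understate inhibition. GB123 can label serum albumin without using its warhead, and this fluorescence survives SDS-PAGE and persists under inhibitor. She should look for a strong band near 66 kDa shared with the GB125 lane, where quenched GB119 would give only a weak one. She should then measure each inhibitor-sensitive band at 24–35 kDa that GB125 lacks, subtract local background, and refit using inhibition = 1 − treated/vehicle. No general albumin-to-cathepsin ratio is established, so its contribution must be read from her own scan.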